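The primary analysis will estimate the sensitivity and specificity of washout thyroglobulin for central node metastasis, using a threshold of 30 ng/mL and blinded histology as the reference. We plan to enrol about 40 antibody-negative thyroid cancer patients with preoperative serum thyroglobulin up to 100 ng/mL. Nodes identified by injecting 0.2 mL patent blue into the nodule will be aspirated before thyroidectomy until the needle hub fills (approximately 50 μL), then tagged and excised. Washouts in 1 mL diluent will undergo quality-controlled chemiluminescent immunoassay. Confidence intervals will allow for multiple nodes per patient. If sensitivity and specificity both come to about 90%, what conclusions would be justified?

Thyroglobulin is made by thyroid follicular cells and most differentiated thyroid cancers, but not by lymphoid tissue. A needle passing through a metastasis collects a concentrated local source, often giving washout values of hundreds or thousands of ng/mL.

Because the thyroid is still present, blood in the aspirate will also contribute some thyroglobulin. However, even if all 50 μL were serum at the maximum of 100 ng/mL, it would add only 5 ng to about 1 mL, giving roughly 5 ng/mL. Serum would need to reach about 600 ng/mL to cross the threshold alone. Blood carryover at the enrolled concentrations is therefore too small to explain the result. Any false positives caused by the sampling procedure itself are already counted in the specificity, since histology provides an independent, blinded reference and tagging matches each washout to its node.

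Sensitivity and specificity of about 90% would justify concluding that washout thyroglobulin at 30 ng/mL distinguishes metastatic from benign central nodes well under this protocol. About nine in ten involved nodes would test positive, and about nine in ten uninvolved nodes would test negative. The corresponding likelihood ratios are about 9 for a positive result and 0.11 for a negative one. If, for example, 30% of sampled nodes were involved, the positive predictive value would be about 79% and the negative predictive value about 95%.

Precision will depend on the number of independent observations. With the equivalent of 20 involved nodes, the 95% interval for sensitivity would run from roughly 70% to 97%.

We will report the finding as good diagnostic accuracy for dye-identified central nodes sampled before thyroidectomy, in antibody-negative patients with serum thyroglobulin up to 100 ng/mL. It would support a larger study to narrow the estimates and assess use in surgical decisions.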